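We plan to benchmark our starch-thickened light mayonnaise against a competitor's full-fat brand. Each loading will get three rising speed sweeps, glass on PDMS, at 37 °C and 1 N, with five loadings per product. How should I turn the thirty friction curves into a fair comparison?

Your curves come from different stages in a sample's handling. Whenever a difference sits in one part of the data, merging the parts makes it look mild and widespread. In reward-search tasks, hiding a demonstration leads a minority of people, for unknown reasons, to copy even its failures, yet the group mean suggests general forgetting.

In mayonnaise, the distinctive part is sweep 1, where full-fat lubricates best. Friction then falls, and can fall proportionally more in thickened light products, so pooling could put you misleadingly close to your competitor.

Treat the sweeps as successive states of the sample. Keep the first, since discarding it as running-in can nearly erase the gap. At each speed, average the five first sweeps, then the seconds, then the thirds. Compare the brands in three separate panels against log speed, with standard deviations across loadings.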